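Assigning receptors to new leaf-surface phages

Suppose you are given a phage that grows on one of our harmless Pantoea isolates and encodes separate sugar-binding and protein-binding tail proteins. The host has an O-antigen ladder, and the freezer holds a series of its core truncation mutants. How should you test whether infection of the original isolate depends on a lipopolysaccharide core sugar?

1. Titre on the truncations, but exclude no sugar because plaques appear. These mutants also lack O-antigen. In Salmonella, that can expose a protein that bypasses a normally essential sugar, so check for the same possibility here.
2. Remove a side-branch sugar from the smooth isolate wherever its core allows. This is the most informative strain, because it tests the sugar with O-antigen present. Verify the ladder by silver staining and complement the mutation. Choose the gene from this host's core, since Salmonella's waaB may have no useful counterpart.
3. Block O-antigen synthesis in another derivative, leaving the core whole, to distinguish the two losses.
4. Measure unbound phage against a cell-free tube for every strain, because plaques can hide weak adsorption.
5. Delete candidate proteins in smooth and rough cells, because some may matter only in rough ones.
6. If the whole-core rough strain resists, pursue O-antigen. If the smooth branch mutant resists while truncations plaque, and complementation rescues it, assign that sugar as required and continue in smooth cells.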